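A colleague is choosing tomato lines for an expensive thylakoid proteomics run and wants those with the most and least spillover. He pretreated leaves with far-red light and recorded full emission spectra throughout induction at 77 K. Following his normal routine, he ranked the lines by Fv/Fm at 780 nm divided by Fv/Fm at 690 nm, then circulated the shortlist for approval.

This shortlist may partly rank PSII contamination. PSII's smooth emission tail outlives the PSI band, so 780 nm is less pure than about 750 nm. For each line, plot R = Fv/Fm over 730–780 nm and locate its minimum. Using the Fm spectrum, fit R = γR690 + (1 − γ)RI, where the PSII share is γ = (a + bλ)/Fm(λ), solving for a, b and PSI's own ratio RI. Rerank by (R/R690 − γ)/(1 − γ) at the minimum. Because γ is estimated, check that the selection survives values from 0 to 0.20 before booking the run.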